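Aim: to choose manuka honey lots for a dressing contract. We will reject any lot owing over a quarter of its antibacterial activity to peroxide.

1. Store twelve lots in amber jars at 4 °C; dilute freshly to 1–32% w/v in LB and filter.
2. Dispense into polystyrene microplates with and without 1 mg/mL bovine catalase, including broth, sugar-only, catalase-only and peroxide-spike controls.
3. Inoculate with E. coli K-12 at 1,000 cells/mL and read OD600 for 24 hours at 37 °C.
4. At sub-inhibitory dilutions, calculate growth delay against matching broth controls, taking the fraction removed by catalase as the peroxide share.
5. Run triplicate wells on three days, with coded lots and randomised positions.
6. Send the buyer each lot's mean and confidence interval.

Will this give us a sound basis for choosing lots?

The plate reader reports when a small inoculum becomes turbid, so anything catalase does to improve survival or shorten lag will be scored as honey peroxide. Honey colour is a roughly constant offset, the sugar control covers osmotic effects, and cold, dark storage with fresh dilution should preserve peroxide-generating activity. The peroxide spike checks that the catalase works.

What would happen with a manuka honey that made no peroxide? Its methylglyoxal would still delay growth. Catalase at 1 mg/mL is a substantial protein addition and might bind some methylglyoxal, but LB already contains roughly fifteen times as much peptide-rich material, so I doubt that is the main problem.

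The broth itself worries me more. Autoclaved or light-exposed LB can contain micromolar peroxide and generate more during incubation. A dense culture clears this quickly, but 1,000 cells per mL have little collective capacity to do so. Healthy cells may tolerate it, while cells whose glutathione is tied up by methylglyoxal may die or recover slowly. Catalase could then shorten the delay substantially by removing peroxide that never came from the honey.

Would the matching controls subtract this? They would remove its effect on otherwise unstressed cells, but neither broth nor sugar reproduces methylglyoxal injury, so they would miss the interaction. Because manuka often generates little peroxide, this false share could matter at a cutoff of one quarter, and it might penalise the very lots richest in methylglyoxal. Confidence intervals would not reveal that bias.

I would add one precaution before choosing lots. Run an artificial honey containing sugars and methylglyoxal, spanning the delays your lots produce, with and without catalase in the same LB and at the same inoculum. If catalase removes almost none of that delay, proceed; if it removes an appreciable fraction, the assay cannot support your rejection rule as written. I am unsure how large the bias will be, but fairly confident that the current controls leave a risk of rejecting good lots.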